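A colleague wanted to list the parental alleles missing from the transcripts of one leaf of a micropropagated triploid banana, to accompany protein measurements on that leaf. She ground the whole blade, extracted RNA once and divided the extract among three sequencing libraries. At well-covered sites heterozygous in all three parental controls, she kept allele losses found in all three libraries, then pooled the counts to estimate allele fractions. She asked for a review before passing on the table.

Separate plantlets of a cultured line, and even separate organs of one plant, can carry different deletions or different proportions of mutant cells. When those serve as replicates, demanding agreement can discard real events, and pooling can make a lost allele look present. Each sample then needs its own comparison with the parent.

Here, however, all three libraries came from one RNA extract. Whatever cell lineages the leaf contained, each library received the same mixture of their transcripts. Disagreement among the libraries reflects sampling or technical error, so there is no biological difference for her filter to erase.

Her analysis is appropriate. Requiring agreement at well-covered sites removes sporadic dropouts, and summing the counts improves precision. Each fraction is simply the total reads for that allele divided by the total reads at the site. Because her question concerns only this leaf, she has no need to survey more plants.

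The table can go ahead as a description of that leaf's transcripts, with the usual note that an allele missing from RNA may be either silenced or deleted.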